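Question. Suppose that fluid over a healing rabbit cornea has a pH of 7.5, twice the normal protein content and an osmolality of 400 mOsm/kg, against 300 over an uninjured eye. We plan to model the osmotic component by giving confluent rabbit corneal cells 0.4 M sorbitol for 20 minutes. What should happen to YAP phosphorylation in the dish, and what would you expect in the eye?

Model answer. The culture and the animal receive the same kind of challenge at very different intensities. A regulator fed by both activating and inhibiting inputs need not respond in proportion, because their balance can shift as the challenge grows. A weak exposure may even move it the opposite way.

The dish gains about 400 mOsm/kg, which should activate LATS and increase inhibitory YAP phosphorylation. The eye gains only 100, equivalent to 0.1 M sorbitol. Predicting a smaller increase there could mistake an activating signal for an inhibitory one.

In transformed human lines, phosphorylation rises at 0.2 M and above, but 20 minutes at 0.1 M can lower it, with induction of target genes. This mild response requires OXSR1, apparently without the high-dose kinase NLK, and its dose matches the rise in regenerating mouse colon. Evidence across laboratories is mixed, so a fall in the cornea is a possibility to test.

Make 0.1 M the model condition, within a series of 0, 0.05, 0.1, 0.2 and 0.4 M at equal density. A reversal should appear as phospho-YAP relative to total YAP dipping below control before climbing above it. Check CTGF and CYR61 transcripts, then separately test longer exposures and sodium chloride, the main solute in tears.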